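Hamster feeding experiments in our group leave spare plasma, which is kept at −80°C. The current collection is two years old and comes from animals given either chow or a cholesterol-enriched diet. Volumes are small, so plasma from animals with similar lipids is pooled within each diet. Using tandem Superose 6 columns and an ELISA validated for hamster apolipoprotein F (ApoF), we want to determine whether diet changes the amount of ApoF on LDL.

In human plasma, prolonged freezing shifts most LDL-bound ApoF into a peak near 96 kDa. Measuring only LDL could therefore erase a diet effect, although the same behavior needs confirming in hamsters.

1. Run fresh hamster plasma alongside the stored pools, loading 250–500 µL and collecting 1 mL fractions. The fresh profile shows where ApoF normally elutes.
2. Assay ApoF from ahead of LDL to beyond albumin, so that released protein is captured. Identify LDL by cholesterol and the smaller peaks with size standards.
3. Look for a 96 kDa peak found only in stored plasma, with less ApoF on LDL and a similar HDL-associated pool (470 kDa in humans). Use fresh plasma from the same diet, since diet could also alter the profile.
4. If that pattern holds, sum concentration times volume within each peak and calculate **original LDL-bound ApoF = LDL peak + 96 kDa peak**. Exclude the HDL-associated pool, which appears not to contribute.
5. Divide by the volume loaded and label the value as reconstructed. Count each pool as one replicate, because its animals were not measured separately.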